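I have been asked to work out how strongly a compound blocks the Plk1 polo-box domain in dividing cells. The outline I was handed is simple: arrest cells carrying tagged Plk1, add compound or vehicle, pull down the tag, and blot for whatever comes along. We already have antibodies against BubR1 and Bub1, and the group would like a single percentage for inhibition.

Both proposed partners are primed by Cdk1, and that catches my attention. Having a separate kinase make the docking sites sounds reassuring, but Plk1 feeds back to activate Cdk1. That is the likely reason these partners can drop by anything from a third to more than half with no direct competition. I cannot count on nocodazole or okadaic acid to stop it, so I could end up crediting the compound with displacing proteins that had simply lost their docking sites.

I will order an antibody that sees phosphorylated PBIP1/CENP-U, since Plk1 primes that partner itself, and find gel conditions that separate its forms. The slow band is the one that co-precipitates. Its intensity minus background, divided by bait in the same precipitate, gives me R. Then F = R(compound) / R(vehicle), and my apparent inhibition is 1 − F.

I also need bait that the compound cannot inhibit. If it binds the allosteric pocket between W410 and F559, I can use F559D. Otherwise I must mutate a different contact. Either way, I will confirm resistance and phosphopeptide binding in vitro, because bait that binds nothing has nothing to lose. In cells, I want F to drop for wild type and hold near 1 for the mutant. Whatever leaves a fully resistant bait has left for indirect or off-target reasons.

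Could self-priming fail too? It could, as polo-box ligands can change kinase activity, and the mutant would hide this by continuing to prime. I will therefore measure the upper and lower PBIP1 bands separately in every input, and cut time or dose if the upper one shrinks.

If I quote 1 − F(wild type) / F(resistant) as direct inhibition, I must label it an untested correction that assumes equal, multiplicative indirect effects in the two lines.

All this rests on little evidence, and other groups' findings conflict. I will use our BubR1 antibody on the mutant pull-downs to check whether it applies here.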